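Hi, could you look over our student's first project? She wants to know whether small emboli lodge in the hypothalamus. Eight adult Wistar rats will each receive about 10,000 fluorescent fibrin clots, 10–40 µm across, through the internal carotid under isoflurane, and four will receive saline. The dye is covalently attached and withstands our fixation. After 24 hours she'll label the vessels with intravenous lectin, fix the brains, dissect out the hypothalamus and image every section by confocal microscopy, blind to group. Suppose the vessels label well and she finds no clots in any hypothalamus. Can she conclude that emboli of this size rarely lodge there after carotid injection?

Several ways of missing the clots are already covered. The dye survives fixation, objects of 10–40 µm are easily resolved by confocal microscopy, and imaging every section removes sampling error. Good lectin labelling shows that the tissue was perfused and can be imaged, while blinding and saline controls guard against misreading autofluorescence. The dose also seems adequate: if even 1% reached the hypothalamus, she would expect about 100 clots per rat.

Isoflurane dilates cerebral vessels and could alter where the clots go, but capillaries would remain narrower than most of them, so it is unlikely to explain complete absence. Failed injections could, and examining only the hypothalamus gives her no evidence that clots reached the brain at all.

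The larger difficulty is that fibrin is not an inert tracer. It binds plasminogen and tissue plasminogen activator, promoting its own digestion, and a tiny clot pressed against living endothelium is very exposed to that process. Such clots can dissolve, or fragment and move on, within hours. Covalent labelling does not protect against this, because the dye leaves with the soluble fibrin fragments. By 24 hours, a vessel that was blocked could be open, free of fluorescence and well labelled with lectin. I cannot say what fraction of her particular clots would clear, but it could be most of them. Even finding some elsewhere in the brain would not settle matters, since clearance may differ between regions.

She therefore could not conclude that emboli rarely lodge there, only that none were detectable at 24 hours. There is a serious risk of mistaking clearance for failure to lodge. I would move the main endpoint to within minutes of injection, keeping a 24-hour group only if persistence also interests her, and image the ipsilateral cortex and striatum to confirm delivery. An empty hypothalamus at that early time, with plentiful clots elsewhere, would support her conclusion.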